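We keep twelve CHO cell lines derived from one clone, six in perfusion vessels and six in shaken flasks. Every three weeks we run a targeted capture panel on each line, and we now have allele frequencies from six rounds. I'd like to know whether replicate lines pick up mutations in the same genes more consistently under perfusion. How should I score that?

Score each replicate pair by Jaccard similarity, shared genes divided by genes mutated in either line. Do it twice, first with all mutations, then with only those detected in at least two rounds in the same line, filtering before you collapse to genes. Private one-round calls swell the denominator, so whichever vessel type yields more looks less repeatable. Neither frequency cutoffs nor subtracting chance overlap replaces this filter. Permute line labels to test both comparisons, and report both. If the gap closes and the lower-scoring group lost more genes, fleeting calls probably explain it.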